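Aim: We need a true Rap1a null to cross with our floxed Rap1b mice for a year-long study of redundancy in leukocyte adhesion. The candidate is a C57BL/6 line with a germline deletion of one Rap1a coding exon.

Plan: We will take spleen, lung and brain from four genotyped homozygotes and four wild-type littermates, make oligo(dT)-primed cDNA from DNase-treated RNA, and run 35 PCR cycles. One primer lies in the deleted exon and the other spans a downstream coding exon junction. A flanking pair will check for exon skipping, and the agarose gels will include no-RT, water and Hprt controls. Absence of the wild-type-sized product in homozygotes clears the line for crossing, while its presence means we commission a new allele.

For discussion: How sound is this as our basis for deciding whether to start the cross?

The deletion removes one primer site from the targeted locus, but our rule assumes that nothing else in the genome carries that sequence. Is that safe? Mice have thousands of retrocopies, which are spliced messages reinserted elsewhere as DNA, and some are transcribed. A recent Rap1a copy would survive the knockout with both the deleted exon and our exon junction intact. Its RNA would pass the DNase treatment, leave the no-RT and water lanes clean, and could give a convincing band of the wild-type size after 35 cycles. We would then risk replacing a true null, only to see the same band with the new allele.

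Band size is therefore not a sound basis for the decision. We will search the genome with the spliced Rap1a sequence, then clone and sequence any homozygote products, including those from the flanking pair, and assign each to its locus by the bases that differ. We start the cross if the targeted locus yields neither an intact message nor a plausibly functional skipped one, even if a retrocopy band remains.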